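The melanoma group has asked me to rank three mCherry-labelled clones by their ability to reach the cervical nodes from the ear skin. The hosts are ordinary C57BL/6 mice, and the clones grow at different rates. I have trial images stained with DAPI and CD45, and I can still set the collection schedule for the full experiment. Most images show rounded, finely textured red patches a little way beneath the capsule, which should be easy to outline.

Rounded patches set back from the capsule are sitting where B-cell follicles belong. I would expect arriving melanoma cells chiefly in the subcapsular sinus itself. These hosts can make antibodies to mCherry, so the fine texture may be follicular dendritic cell (FDC) processes holding reporter that drained from the ear. FDCs have large nuclei, lack CD45 and join into networks, so the present stains would pass them as tumour. Outlining them could give all three clones similar scores whatever their real behaviour.

I am extrapolating from tdTomato in a single mammary model, so I need to see the overlap myself. Nodes draining a labelled line known to spread poorly would be a good reference. Unimplanted mice would tell me nothing about transfer.

I will schedule collection by primary size, writing down weights and days from implantation, so that the fastest grower gets no unfair advantage. Each node will be fixed and cryosectioned at three separated levels at least, or completely if deposits prove small.

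My main panel will be CD21/35 for FDCs, IgD for follicles, DAPI and unamplified mCherry. Adjacent slides get CD169 and LYVE-1 for sinus macrophages and lymphatics. The decisive rule is that red webbing on a CD21/35-bright network never counts as melanoma. Speckles inside macrophages do not count either.

With clone identities hidden, I will outline only intact cells that have a nucleus, are filled with mCherry and carry none of those markers. Anything bordering a follicle needs a confocal stack. I will not filter on podoplanin, which tumour cells can acquire in the animal.

Before looking, I will set the cutoff for a positive mouse. I can then rank by incidence and by burden, calculated as 100 × summed confirmed tumour area / summed node area. FDC-associated area goes in its own column to show the inflation avoided, and any follicle-only positive gets a second look.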